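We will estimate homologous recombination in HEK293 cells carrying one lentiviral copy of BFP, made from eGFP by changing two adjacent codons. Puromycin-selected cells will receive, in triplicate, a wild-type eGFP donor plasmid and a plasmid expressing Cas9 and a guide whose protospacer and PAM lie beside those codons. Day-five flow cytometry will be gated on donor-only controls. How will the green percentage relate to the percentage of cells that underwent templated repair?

Suppose the triplicates agree and the donor-only gate is clean, yet the recombination estimate is wrong. That control measures background from the donor, but it contains no Cas9 and cannot reveal what happens to a gene after repair. The step to examine is therefore whether repair removes the target.

Here it does not. The protospacer and PAM lie beside the two altered codons, so they are the same in BFP, the donor and the repaired eGFP gene. A corrected gene can be cut again, and the cycle continues until an indel destroys the site or Cas9 disappears. An indel near the chromophore will usually abolish fluorescence, even if it is in frame. That cell underwent templated repair but scores as dark.

Recutting would be negligible only if Cas9 faded soon after the first repair or cut very inefficiently. Plasmid expression in HEK293 cells lasts for days, whereas cutting and repair take hours, and the cells receiving the most donor generally receive the most Cas9. As a rough illustration, if half to three quarters of corrected genes later acquire indels, green cells understate repair two- to fourfold. Residual eGFP protein will hide some late losses, but much less of the early loss by day five.

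Cas9 will also cut the donor. Linearisation can help recombination, but a break within the homology can also degrade the template or create indels that are copied into the chromosome. The net effect on repair frequency is uncertain, but copied indels add further dark recombinants.

The green percentage will most likely be substantially lower than the percentage that underwent templated repair, by a factor these controls cannot supply. The donor should carry silent changes that destroy the PAM or disrupt the guide's seed sequence. Sequencing the integrated locus with a primer outside the donor homology would then show whether restored codons still occur alongside indels.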